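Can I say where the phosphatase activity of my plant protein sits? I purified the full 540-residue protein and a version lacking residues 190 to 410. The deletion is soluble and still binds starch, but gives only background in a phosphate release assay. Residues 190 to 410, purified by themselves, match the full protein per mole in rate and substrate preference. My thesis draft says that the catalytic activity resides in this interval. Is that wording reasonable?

Best answer: Yes, keep it. A large deletion can mislead when the activity belongs to an intact neighboring segment that stops working in the shortened protein. Solubility and starch binding would not exclude that, so with only those controls you would need small deletions across the interval and its flanks, plus fragment tests.

However, the very piece you removed has full activity and the same specificity without either neighbor present. That locates catalysis within residues 190 to 410. Show the three proteins side by side with replicate variation, and report the assignment as planned.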